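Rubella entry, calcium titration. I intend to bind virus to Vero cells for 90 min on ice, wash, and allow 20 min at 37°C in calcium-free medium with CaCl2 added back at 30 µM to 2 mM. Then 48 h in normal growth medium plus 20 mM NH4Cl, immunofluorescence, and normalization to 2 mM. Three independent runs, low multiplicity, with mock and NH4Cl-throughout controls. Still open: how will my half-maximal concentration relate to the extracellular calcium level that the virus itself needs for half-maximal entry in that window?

I'll follow the calcium first. What the cells see is the added CaCl2 plus anything left by the wash, the medium or cellular efflux. With calcium-free washes and no serum, I would expect roughly a few to ten micromolar extra. That matters at the 30 µM point, but barely shifts a midpoint in the hundreds of micromolar. Endosomes then alter the calcium they take up, so the concentration at the fusion site will differ, but the question concerns the extracellular requirement, which already includes that step.

Next I follow the virus. Binding on ice gives every well the same starting load. During the 20 minutes, particles fuse, become inactivated, or remain on the surface or in endosomes. Could those left behind enter once normal medium restores calcium? That would raise the low end and distort the midpoint. However, NH4Cl arrives with the calcium and raises endosomal pH within roughly a minute, and rubella fusion needs acid as well as calcium. Little late entry should occur, and the NH4Cl-throughout control checks that the block holds. It also suppresses secondary spread, so at low multiplicity each positive cell represents approximately one entry event.

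Finally, dividing by the 2 mM value sets the top of the scale. If the curve were still rising there, I would underestimate the true midpoint, but the upper doses will show that.

I expect the measured half-maximal concentration to approximate the extracellular calcium needed for half-maximal productive entry in that 20-minute window, provided the curve levels off by 2 mM. It should not be reported as the calcium affinity of E1.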